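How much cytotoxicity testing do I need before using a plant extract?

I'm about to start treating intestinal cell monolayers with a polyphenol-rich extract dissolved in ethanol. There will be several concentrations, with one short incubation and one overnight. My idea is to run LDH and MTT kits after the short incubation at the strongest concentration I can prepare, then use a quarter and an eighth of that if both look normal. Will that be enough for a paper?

No. You need measurements at the concentrations and times you will actually use. LDH release does not always climb steadily with extract dose. It can rise and then fall back to baseline, so a quarter or an eighth of an apparently harmless dose can be damaging. This is established for one extract in one intestinal cell clone, and your own curve will show whether it applies to you.

Here is a protocol that works for either curve shape.

1. Make a twofold series that contains your working doses and continues well beneath them. Seven points from 0.044 to 2.8 mg/mL is one workable range. Dilute in the stock solvent and transfer equal volumes into phenol red-free medium, so that ethanol never varies.

2. Run both incubations, each with medium-only, vehicle and full-lysis controls. A dose that passes after a few hours can fail overnight.

3. Convert the readings with this formula: percentage release = 100 × (treated − vehicle) / (lysis − vehicle). Pick your limit in advance, with 10% being reasonable. Never use normal MTT to rescue a dose that leaks.

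4. Test the kit by spiking a constant amount of cell lysate with each dilution or with vehicle. A reduced signal with extract means that you need another membrane assay, such as dye exclusion. If you can't do this step, give no credit to low readings above a damaging dose.

5. Check solubility without cells. For flavonoids, read absorbance at 370 nm on either side of a 4-minute low-speed spin, and report 100 × (before − after) / before as percentage loss. A small loss does not excuse you from step 4.

6. Work up from the lowest concentration to the first that breaches your limit. Go lower if the bottom one breaches it.

Use tested doses under that first failure, and report LDH from the final experimental wells. If leakage simply rises with dose and the kit is unaffected, take the highest tolerated dose as usual.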